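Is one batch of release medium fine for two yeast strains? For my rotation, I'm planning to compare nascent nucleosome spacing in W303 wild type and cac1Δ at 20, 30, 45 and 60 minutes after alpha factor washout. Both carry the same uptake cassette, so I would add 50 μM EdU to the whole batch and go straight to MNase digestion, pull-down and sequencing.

Keep half that medium free of EdU and do a pilot first. Your dose suits wild type's first S phase, but qualitative evidence says EdU may trip the checkpoint and badly disrupt replication in cac1Δ. That could spoil all four time points.

Release each strain into both media, compare DNA content by flow cytometry and, ideally, probe for Rad53 phosphorylation. If both strains are unaffected by EdU, start your time course. If either is disturbed, retest with less exposure or move the pair to isotope labelling.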